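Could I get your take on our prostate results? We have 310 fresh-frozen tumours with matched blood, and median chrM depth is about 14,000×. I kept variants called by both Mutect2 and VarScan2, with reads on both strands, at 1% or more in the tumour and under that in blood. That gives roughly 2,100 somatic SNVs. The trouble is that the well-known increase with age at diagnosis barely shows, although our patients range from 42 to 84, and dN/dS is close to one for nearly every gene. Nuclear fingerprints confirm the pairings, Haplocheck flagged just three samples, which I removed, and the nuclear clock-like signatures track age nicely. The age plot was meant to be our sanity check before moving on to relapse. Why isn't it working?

My best bet is that your 1% cutoff admits false calls that dilute the age signal. You have nearly seven per tumour, where I'd expect about one to three. Depth doesn't remove systematic errors, which can appear on both strands and fool both callers, so recount above 5% first. The dN/dS is no alarm, since real tumour mtDNA missense mutations also look largely neutral.

Your shared cutoff adds a leak: 1.1% in tumour and 0.9% in blood counts as somatic. That admits recurrent noise, nuclear mitochondrial insertions and inherited heteroplasmies. Recount the blood reads, require under about 0.2%, and demand that each tumour call clearly exceeds that site's background across all your normals.

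To check, plot substitution spectrum, site recurrence and blood fraction for calls at 1 to 2%, 2 to 3%, 3 to 5% and above 5%. Real mutations should be mostly G>A and T>C on the reference strand, outside the control region. Weaker strand bias and excess T>G (or A>C) in the low bins point to systematic error. Low-level G>T and C>A calls suggest oxidative damage during library preparation, which needs Mutect2's read-orientation filter. For contamination near Haplocheck's detection limit, look for tumours carrying several common polymorphisms at similar low fractions, and remove those calls.

A 5% cutoff loses some real mutations, but lower it only if every added bin resembles the calls above 5%. Then refit age by negative binomial regression, adjusting for purity and batch. If the calls look clean and the slope stays shallow, check its confidence interval against published estimates. If they're compatible, move on to relapse.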